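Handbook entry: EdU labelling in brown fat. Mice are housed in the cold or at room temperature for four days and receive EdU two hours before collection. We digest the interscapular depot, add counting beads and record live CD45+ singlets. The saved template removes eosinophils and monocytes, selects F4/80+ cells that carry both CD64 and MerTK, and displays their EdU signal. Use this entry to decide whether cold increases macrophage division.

F4/80 is found on monocyte-derived dendritic cells as well as macrophages. Those dendritic cells expand in cold brown fat and appear to cycle, so a gate defined by F4/80 alone can credit their division to macrophages. Our template also requires CD64 and MerTK together, which already leaves dendritic cells out. Analyse the files in the usual way.

1. Apply the saved template to both housing groups, so that you compare the same cell type.
2. Set the EdU threshold with a fully stained sample from a mouse given no EdU, because the detection reaction has its own background.
3. Divide EdU+ macrophages by all macrophages for each mouse. This gives the fraction making DNA during the pulse.
4. Use the beads to calculate macrophages per depot, because a fraction cannot show whether the population grew.
5. Compare groups with the mouse as the replicate, since cells from one animal are not independent.

If labelling rises, report increased macrophage proliferation. Recruitment may still contribute to any gain in numbers.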